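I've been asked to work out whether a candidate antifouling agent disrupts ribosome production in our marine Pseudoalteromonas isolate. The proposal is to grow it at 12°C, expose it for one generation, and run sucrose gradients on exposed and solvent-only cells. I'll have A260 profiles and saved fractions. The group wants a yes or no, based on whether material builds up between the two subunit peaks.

The only inhibited culture in this design is the one getting our agent, and it is sampled only once, late. I couldn't tell a specific effect from something another antibacterial would also cause. Vancomycin leaves a particle near 40S after about a doubling, despite acting on the wall. That's established only for E. coli in one condition at 15°C, so I need to check our isolate. It might come from lysis or be a precursor accumulating indirectly, and I can't assume either.

I'll measure MICs and generation time at 12°C, then add cell-wall and translation inhibitors as controls at the agent's MIC multiple. With labeled uridine added at dosing, I'll take early and one-generation profiles. If the wall drug shares our peak, the early pair is worth examining first.

The fractions need primer extension against solvent fractions, plus mass spectrometry for missing late proteins. I'll also chase after washout, remembering that a stubborn peak could still be a dead-end intermediate. Neither approach is known to rule out a particle like vancomycin's.

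I'll answer yes only if controls, composition, chase and intact translation line up.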